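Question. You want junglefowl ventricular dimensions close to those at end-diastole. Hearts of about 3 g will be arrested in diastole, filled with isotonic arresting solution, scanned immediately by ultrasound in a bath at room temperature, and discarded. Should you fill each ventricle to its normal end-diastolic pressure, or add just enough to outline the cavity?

Model answer. Rigor might be expected to distort an excised heart, but immediate scanning forestalls it. Filling a thin-walled chamber to its living capacity does recall another hazard, in which watery contents later expand while the wall hardens. That probably explains why small bird hearts frozen with even one stroke volume of embedding medium can split on the right, and why they are given only half, about 0.28 mL at this size.

That hazard requires freezing, and these hearts remain at room temperature. The liquid does not swell, and the wall stays pliant under a load it bore at every beat. Underfilling would simply make the cavities too small and the walls too thick. Fill to normal end-diastolic pressure.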